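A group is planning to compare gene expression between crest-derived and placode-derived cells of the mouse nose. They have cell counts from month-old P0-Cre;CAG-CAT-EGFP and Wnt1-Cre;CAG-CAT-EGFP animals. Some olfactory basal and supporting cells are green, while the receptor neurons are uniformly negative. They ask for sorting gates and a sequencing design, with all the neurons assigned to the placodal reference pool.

The design depends on what the negative pool contains. Let f be the fraction of neurons from the Cre-expressing lineage, and s the probability that such a neuron recombines its reporter and expresses it detectably. Dark lineage cells make up f(1 − s) of all neurons, and dark cells altogether make up 1 − fs. Therefore:

Contamination of the negative pool = f(1 − s)/(1 − fs).

As s approaches zero, contamination approaches f, and no gate separates anything. This is a real possibility, because CAG-CAT-EGFP can miss these neurons with either driver while marking adjacent cells, yet P0-Cre with ROSA26-lacZ reveals some. Findings vary between laboratories, so test this before sequencing.

Cross the same drivers to ROSA26-lacZ and compare antibody-stained OMP-positive neurons. Then validate a sortable candidate such as ROSA26-YFP. Germline Cre should label nearly all the neurons at one month, and a control Cre acting at your driver's stage should recombine it efficiently. Only with s near one can negative cells represent the other lineage. Until then, their origin remains unassigned.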